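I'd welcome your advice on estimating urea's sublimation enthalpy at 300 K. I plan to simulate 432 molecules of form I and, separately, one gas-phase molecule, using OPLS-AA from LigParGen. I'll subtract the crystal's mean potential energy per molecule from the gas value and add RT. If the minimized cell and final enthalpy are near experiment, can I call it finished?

No, because both can look right even if the lattice is lost. LigParGen's urea can turn amorphous at 300 K, although this comes down to a solitary case diagnosed by sight. It is effectively a separate force field from tabulated OPLS-AA and also gives excessive solution densities.

Swap the full parameter set for tabulated OPLS-AA or GAFF-D3, which matches cohesive energy better. Run about 10 ns at 1 atm with independent axes, inspect the packing, and check solution density and diffusion against experiment. Apply your formula only if form I survives.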